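What do calipers measure when they close on a mouse's cheek? A small tumor there sits inside muscle, so they span both, and can report a respectable tumor where there is hardly any.

Or consider certain enzymes that become active by assembling, crowded on a sensor chip. Neighbours probably assemble and cut their ligand, and the departing fragments are counted as ordinary unbinding, so binding looks too weak. Both readings credit one contributor with the work of two.

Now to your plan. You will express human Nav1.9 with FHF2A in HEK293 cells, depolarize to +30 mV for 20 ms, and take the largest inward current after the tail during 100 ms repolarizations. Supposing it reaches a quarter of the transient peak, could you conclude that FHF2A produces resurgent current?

Your maximum also accepts whatever is present, so any second current inflates it. Your equivalent of the muscle and the fragments is a current that builds over tens of milliseconds, persists, and needs no FHF. It is probably window current, flowing where activation and availability overlap, and you could be crediting FHF2A with it.

FHF-mediated resurgence in Nav1.9 peaks at about 2 ms and decays. Overlay normalized traces from FHF-free cells and look for an early hump that they lack. Measure from about 4 ms, once their tails have faded, stopping before the slow rise. Report the late current separately, and please don't subtract it, or you will undercount the hump.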